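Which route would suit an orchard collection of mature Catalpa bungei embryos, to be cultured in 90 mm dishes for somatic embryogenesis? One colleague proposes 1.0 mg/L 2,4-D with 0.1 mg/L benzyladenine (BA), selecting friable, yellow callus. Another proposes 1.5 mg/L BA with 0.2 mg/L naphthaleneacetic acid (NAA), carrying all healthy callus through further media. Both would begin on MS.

The first proposal assumes that useful tissue will arise, and look, as it does in other plants. Early appearance is only a proxy for later performance, and an imported rule can have you waiting for tissue that never comes.

That is your likely outcome with 2,4-D and little cytokinin, which gives these embryos only brown callus that dies. The cause is unknown, and the evidence is from one genotype.

Follow your second colleague. In darkness, that medium gives green callus on over half of explants, and the green, compact pieces are the ones to save. Move them into the light on DKW with 2.0 mg/L BA, 1.0 zeatin and 0.1 NAA. Then return yellow-green callus to MS with 1.5 mg/L BA, 0.2 zeatin and 0.1 NAA, and expect about one piece in seven to become embryogenic within three weeks.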